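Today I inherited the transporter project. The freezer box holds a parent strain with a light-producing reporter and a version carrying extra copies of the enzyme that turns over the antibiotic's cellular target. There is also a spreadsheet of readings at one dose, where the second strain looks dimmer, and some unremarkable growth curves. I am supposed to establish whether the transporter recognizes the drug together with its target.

Drug and target trade off against each other in forming a complex: at low occupancy, its level is roughly their concentrations multiplied together and divided by the dissociation constant. So the number I need is the EC50, the dose giving half the maximal response. The spreadsheet cannot supply it. Nor do the growth curves reassure me, because surplus enzyme can halve a signal nonspecifically in thriving cells. I will label those data inconclusive.

I want a strain with more target, as that may be easier to interpret. I will remove the main consuming enzyme, consulting any available model to avoid changing neighboring pools.

Every strain then gets a complete subinhibitory dilution series, up to the plateau if feasible, plus untreated wells to catch signaling by target alone. A time course will locate the early steady state for reading light per OD.

After comparing raw maxima, I will normalize each strain to its own range and fit y = 100/(1 + (EC50/dose)^h), h being the slope. I will fit once with EC50 shared (1) and once with it separate (2). From the residual sums of squares and degrees of freedom, F = [(SS1 − SS2)/(df1 − df2)]/(SS2/df2).

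What would convince me? The curve would have to move without changing shape, while curves for inducers with other targets, and for a related transporter, stay put. If everything shrinks together and the normalized curves coincide, the effect is general. Severe depletion might lower a plateau too, so I cannot skip those controls. An inactive enzyme would miss disturbances caused by catalysis.

I also need to restore the deleted gene and, if the transporter induces itself, repeat with an independent promoter.

This has not worked consistently across labs, so I should verify that the pool moves here. I must also check that signaling tracks transport before mentioning transport, and I will not claim direct binding.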